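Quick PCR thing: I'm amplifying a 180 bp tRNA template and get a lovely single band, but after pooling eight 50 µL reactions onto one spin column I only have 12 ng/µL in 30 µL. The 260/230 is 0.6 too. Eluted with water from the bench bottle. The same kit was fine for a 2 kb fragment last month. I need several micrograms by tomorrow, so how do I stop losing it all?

Poor binding is my first suspect, since 180 bp fragments are less forgiving than 2 kb ones. Acidic bench water may also be hurting elution. The 260/230 suggests some guanidine carryover, but is often poor at such low concentrations.

Rerun sixteen reactions today, since short products may give only 0.5 to 1 µg each, and save 5 µL before cleanup.

1. Use the full binding buffer ratio for the pooled volume, plus isopropanol as the kit directs for small fragments, typically one sample volume. Add 10 µL of 3 M sodium acetate, pH 5.2, per column to keep binding acidic.
2. Split between two columns, load in portions and keep the flow-through.
3. Wash twice, checking that the buffer had its ethanol added, then spin dry for two minutes.
4. Elute twice with 25 µL of 10 mM Tris, pH 8.5, warmed to 60 °C, waiting five minutes each time.

Run equal fractions of input and eluate beside a mass ladder. If they match, PCR yield is the limit and you need more reactions.

If recovery is still poor, precipitate the PCR with 0.1 volume of sodium acetate, 2.5 volumes of ethanol and glycogen. Chill for 30 minutes, spin hard for 20 and wash with 70% ethanol. That's clean enough for T7 transcription.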